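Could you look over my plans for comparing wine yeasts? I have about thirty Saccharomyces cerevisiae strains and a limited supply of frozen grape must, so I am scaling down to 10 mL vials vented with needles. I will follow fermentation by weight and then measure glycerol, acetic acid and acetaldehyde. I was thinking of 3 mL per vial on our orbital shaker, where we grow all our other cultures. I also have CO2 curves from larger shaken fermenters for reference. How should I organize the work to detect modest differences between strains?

Raise the fill to 5 mL and keep the vials off the shaker. Although mixing sounds like a way to make cultures uniform, in these vials it widens the spread between replicates, probably because of oxygen uptake. Coefficients of variation (CVs) for some metabolites can pass a quarter of the mean, which would bury modest differences.

Shaking 3 mL also gives far more acetic acid and acetaldehyde than wine contains, whereas shaking 5 mL generally reduces acetic acid. Your reference curves cannot reveal this, because mean CO2 release can agree with larger shaken fermenters at either fill.

**Begin with a pilot.** Still 5 mL vials are the most repeatable option tested, but support is limited and findings vary between labs. Compare them with your proposed setup using about four strains and six replicates per strain in each condition.

**Run the fermentations.** Add 2 × 10⁶ viable cells/mL to sterile-filtered must, tighten the caps, insert 26G needles and incubate at 24 °C. Record weights two or three times a day.

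**Extract the traits.** Divide mass lost by must volume and fit a loess curve with span 0.45. Lag ends at 2 g/L CO2. Multiply starting sugar in g/L by 0.482 to get theoretical CO2, and measure the time from the end of lag to 35%, 50% and 80% of it. Compare metabolites only when sugar is under 1.5 g/L.

**Choose the condition.** Compute CV = 100 × standard deviation / mean for each strain and trait, and average across strains. Make one total for kinetics and another for metabolites, preferring the condition with the smallest totals. Look for a CV below about 3% on total CO2 loss, acetaldehyde near 20–80 mg/L and acetic acid near 0.2–0.6 g/L.

Then screen all thirty strains that way. Pilot again if you change species or vessels, or go above 220 g/L sugar.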